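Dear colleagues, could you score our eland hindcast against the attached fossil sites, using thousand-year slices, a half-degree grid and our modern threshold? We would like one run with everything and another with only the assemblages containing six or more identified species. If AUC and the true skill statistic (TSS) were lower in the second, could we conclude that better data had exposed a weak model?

Your second run selects on quality, and any such selection distorts a sample when the rejected material differs in other ways too. Microbiologists meet this when rinsing roots: thick bacterial clumps shear off, so excellent colonizers receive mediocre counts.

Here the six-species rule does the rinsing, and what washes away may be sites in places the model calls unsuitable. Among them are the absences it gets right. You could end up rejecting the model because its successes had been removed.

A decline therefore wouldn't justify your conclusion. When rich sites, including those without eland, lie mainly in predicted-suitable areas, filtering can lower specificity, TSS and AUC while lifting sensitivity and precision. That is our provisional expectation, based on a single antelope species. We will tabulate the share of poor and rich sites predicted suitable, separately for presences and absences. Please also send any rival model. We will compare them within each minimum from one to six, reporting counts and prevalence, so that you can see whether your preference survives filtering.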